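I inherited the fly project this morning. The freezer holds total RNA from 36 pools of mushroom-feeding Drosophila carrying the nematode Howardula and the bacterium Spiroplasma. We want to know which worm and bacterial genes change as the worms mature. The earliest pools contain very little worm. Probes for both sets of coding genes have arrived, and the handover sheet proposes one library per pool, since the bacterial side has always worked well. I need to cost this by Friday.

What does the bacterial success tell me about the worm? Very little, I think. Even with 90% coding reads for Spiroplasma, the worm reads could be dominated by multimapping rRNA. I should assume that 20-30% are countable from total RNA, with my early pools at the bottom, against about half after poly(A) selection.

So I will divide each extract, capturing worm transcripts from a poly(A) library and bacterial ones from a total RNA library. Only pools too small to divide get a shared library.

For costing, I divide the counts I want by both the worm-mapped and coding fractions. Guessing at an early pool, three million / (0.25 × 0.20) means 60 million reads. If selection lifts both fractions to about 0.5, I need 12 million. Duplicates will add to either.

These guesses rest on little evidence, and other groups' results vary. I will run the earliest pool first, align to fly, worm and bacterium together, and keep multimappers so that repeated rRNA loci stay visible. Then I can recost from measured fractions.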